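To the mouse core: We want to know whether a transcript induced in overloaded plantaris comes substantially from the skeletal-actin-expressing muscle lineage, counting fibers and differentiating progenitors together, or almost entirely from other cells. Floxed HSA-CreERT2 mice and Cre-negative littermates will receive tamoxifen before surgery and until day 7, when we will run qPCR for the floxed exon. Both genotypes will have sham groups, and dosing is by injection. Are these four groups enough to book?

Reply: Poor appetite after surgery often raises fears of underdosing, but your injections don't depend on eating.

We also considered your reliance on a cell-specific promoter in stimulated tissue, since markers can take in new populations when conditions change. HSA-CreERT2 is reliably confined to fibers only while satellite cells are quiescent. With dosing during overload, it appears to act in their differentiating progeny as well, probably before fusion. Experience is mixed, so a project about existing fibers should stop dosing before surgery and check sorted progenitors.

That can mislead only when the conclusion distinguishes fibers from progenitors. Yours counts both as muscle lineage, so deletion in either is on target, and continued dosing helps keep incoming nuclei from restoring the transcript. Book the four groups and keep injecting through day 7.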